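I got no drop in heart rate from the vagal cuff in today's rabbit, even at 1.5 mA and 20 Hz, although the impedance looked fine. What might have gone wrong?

Most likely the cardiac fibers weren't being recruited, either because current bypassed the nerve or because the nerve was blocked by handling. Normal impedance doesn't exclude either, as a cuff full of saline reads fine.

The quickest test is to watch the larynx or record its EMG during a few pulses, without paralytics. Those fibers have low thresholds, so no response points to the first three causes below, while a good response points to the last two.

1. The current may be shunted or not delivered. Dry the field, close the cuff snugly, and verify the output across a 1 kΩ series resistor, since the stimulator may be reaching its voltage limit.
2. The nerve may be blocked by stretch, drying, compression or local lidocaine. Release tension, moisten it with warm saline, wait 20 to 30 minutes, and try a fresh segment nearer the heart.
3. The cuff may be on the wrong structure. In rabbits, the vagus, sympathetic trunk and aortic depressor nerve run separately beside the carotid, and the vagus is the thickest.
4. The pulses may be too short for the smaller cardiac fibers. Try 0.5 ms at 20 Hz for 10 seconds, with the cathode toward the heart, stepping from 0.5 to about 3 mA. Stop if there is marked slowing, AV block or hypotension.
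5. Drugs may be masking the response. Atropine or glycopyrrolate can abolish it, and ketamine, pancuronium or deep anesthesia can blunt it, so check the anesthetic record and omit routine anticholinergics if your vet agrees.

If it still fails, put hook electrodes on the nerve caudal to the cuff. Slowing there implicates the cuff or the segment beneath it. Otherwise try the right vagus, which usually slows the sinus node more. Failure on both sides suggests drugs or the stimulator.

Next time, get a positive response with hooks before cuffing, and read beat-to-beat intervals, because monitor averaging can hide a brief drop.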